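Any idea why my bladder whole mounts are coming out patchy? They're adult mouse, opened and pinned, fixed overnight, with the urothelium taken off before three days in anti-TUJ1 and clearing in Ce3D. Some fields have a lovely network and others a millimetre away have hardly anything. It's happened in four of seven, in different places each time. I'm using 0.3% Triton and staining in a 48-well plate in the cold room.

Uneven antibody access is likeliest, because bladders fold or stick to the plastic in small wells. Check a bare patch with DAPI, focusing through the wall.

- If the muscle is intact and nuclei are sharp throughout, improve staining. Use 1 mL in a 24-well plate or 2 mL tube, rocking at room temperature with 0.02% azide for both antibodies.
- If urothelium remains, it's blocking access, so check your peel under a dissecting scope.
- If the lamina propria is torn away, its plexus went too, so peel more gently.
- If deep nuclei look blurry, clear longer in fresh Ce3D.

Next time, halve one bladder and compare old and new staining conditions. Existing samples with intact layers are worth washing back into buffer and restaining.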